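Gene signature scoring is meant to identify a cell from the marker genes it expresses. It subtracts a background estimated from control genes, but these often match abundant markers poorly. One signature can then come top across related cell states, whatever their real identity.

Network comparisons are meant to show whether disease genes have distinctive connections. Those genes cluster in biological functions that are unusually connected anyway, so testing them against random genes usually inflates the difference attributed to disease. In both cases, something that comes along with the samples earns part of the score.

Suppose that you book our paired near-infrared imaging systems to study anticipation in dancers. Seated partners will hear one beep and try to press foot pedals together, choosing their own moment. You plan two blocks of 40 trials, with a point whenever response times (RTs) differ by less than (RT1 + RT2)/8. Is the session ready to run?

We would ask what earns points when anticipation is absent, since that will be counted as anticipation too. Your points correspond to the signature or network score, and similar reaction speeds to the expression offset or gene function. Dancers who stamp immediately could look well attuned. Unlike genes, however, players adapt to scoring, so the remedy belongs in the game as well as the analysis.

In button versions, two people can win under this rule just by racing. Results from different labs are mixed, and with pedals we can only suspect it. Please book a pilot comparing racing pairs with coordinating pairs.

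If racers win often, narrow the fast margins along a smooth curve. Start with A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise, using seconds, and award points for raw gaps under (A1 + A2)/8. Tell dancers that responding quickly makes the task harder, keeping the formula and breakpoint private. Then repeat the pilot, in which coordinating pairs should come out ahead.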